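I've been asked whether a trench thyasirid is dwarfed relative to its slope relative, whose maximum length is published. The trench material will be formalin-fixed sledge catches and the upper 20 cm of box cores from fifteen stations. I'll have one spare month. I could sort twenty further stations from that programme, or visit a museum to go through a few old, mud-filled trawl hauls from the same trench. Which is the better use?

The first option would check my answer using the procedure that produced it. Any error built into a procedure comes along with each repeat, so confidence rises while accuracy stays put. Pooled DNA on genotyping arrays has this problem: it can exaggerate differences between populations, and pools held back for validation carry the same exaggeration. Exposing it takes individually typed samples.

My extra stations would be those reserved pools. Sledges work the surface and cores cover little ground, so large animals, perhaps deeply buried, scarce or patchy, might evade all thirty-five stations. That would pull the trench maximum down, which is exactly the direction that would make me announce dwarfism.

A consistent size ceiling in cores and sledges doesn't establish full-grown size, even with ripe gonads, so I'll go to the museum. I'll check the haul logs for evidence of deep digging, and search lots filed under other names, because large shells can be more angular and more strongly sculptured. I'll match candidates by prodissoconch size and sculpture, then tabulate lengths by gear. The same ceiling in deep, bulky hauls would strengthen the case for dwarfism. If the hauls prove unusable, I'll give observed maximum and ripe size separately, and leave dwarfism unconfirmed.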